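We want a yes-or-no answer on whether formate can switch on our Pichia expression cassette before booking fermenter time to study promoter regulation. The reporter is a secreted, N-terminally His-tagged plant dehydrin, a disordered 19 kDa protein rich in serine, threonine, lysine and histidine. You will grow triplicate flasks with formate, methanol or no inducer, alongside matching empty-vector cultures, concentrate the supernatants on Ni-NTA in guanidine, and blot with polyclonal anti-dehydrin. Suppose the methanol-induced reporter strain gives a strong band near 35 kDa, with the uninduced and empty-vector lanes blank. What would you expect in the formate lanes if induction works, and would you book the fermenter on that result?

The apparent size is nearly double the predicted mass, but that is plausible for this protein. Disordered, hydrophilic dehydrins bind SDS poorly and commonly run well above their true size, and secretion through Pichia can add several kilodaltons of O-linked mannose to a sequence rich in serine and threonine. An incompletely removed secretion leader could also contribute. You need not distinguish these explanations, because a band that binds nickel in guanidine, reacts with anti-dehydrin and requires both the cassette and an inducer is convincingly your reporter.

Changing the inducer leaves the polypeptide and its secretory route the same, so the methanol lane is the right size reference. Differences in growth could alter mannosylation enough to broaden or slightly shift the band, but should not move it to 19 kDa. Formate supplies much less energy than methanol and supports little growth, so there could be considerably less protein even with an active promoter.

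Consumption of a formate salt also raises the medium's pH, which could affect proteolysis and recovery. Losses of that kind would make a blank lane less conclusive, but would not create a specific band. Nor is better recovery of leaky expression likely to turn a blank, concentrated sample into a clear signal. Derepression as the original carbon source runs out is covered by the no-inducer flasks, while any host protein induced by formate would appear in the matching empty-vector cultures.

If induction works, I would expect a band near 35 kDa, quite possibly fainter than with methanol, in the formate-treated reporter replicates and nothing in the formate empty-vector lanes. That pattern would leave little risk of a false positive, and I would book the fermenter on it.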